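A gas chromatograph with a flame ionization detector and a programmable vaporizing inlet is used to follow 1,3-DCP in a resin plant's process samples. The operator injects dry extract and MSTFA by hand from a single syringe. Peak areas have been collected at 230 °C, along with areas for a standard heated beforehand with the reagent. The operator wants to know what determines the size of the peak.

Area is proportional to amount injected × fraction converted × fraction transferred. Dividing by the fully derivatized standard's area, at equal amounts, therefore gives conversion × transfer. Heat aids transfer, but conversion needs MSTFA, which boils near 130 °C and probably escapes a hot liner early. The product should thus peak at moderate temperatures, around 100 °C, though perhaps below one-half. Ramping from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, raises it by allowing reaction before transfer. Experience varies among laboratories, so measure this quotient on both sides of 100 °C.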